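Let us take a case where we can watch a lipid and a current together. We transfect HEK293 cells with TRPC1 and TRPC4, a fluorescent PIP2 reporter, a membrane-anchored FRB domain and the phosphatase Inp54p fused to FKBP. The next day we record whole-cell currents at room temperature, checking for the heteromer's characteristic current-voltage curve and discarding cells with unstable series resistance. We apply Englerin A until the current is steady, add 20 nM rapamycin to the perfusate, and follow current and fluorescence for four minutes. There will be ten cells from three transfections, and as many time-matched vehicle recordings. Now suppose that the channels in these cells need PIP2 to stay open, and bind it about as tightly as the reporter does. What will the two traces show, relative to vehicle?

Let's follow each ingredient. Rapamycin brings Inp54p to the membrane, where it turns PIP2 into PI4P. That makes no diacylglycerol or IP3, so we avoid the calcium and kinase signals that come with phospholipase C.

Could rapamycin lower the current by itself? It also binds native FKBP12 and inhibits mTOR, and vehicle wouldn't reveal that. To mislead us, though, it would have to remove much of the current within minutes. Direct channel effects generally need micromolar concentrations, and mTOR signalling is an unlikely fast route in a dialysed cell at room temperature. At 20 nM we expect little, which cells lacking Inp54p could confirm.

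The reporter also binds PIP2, so it shields some from the enzyme. But it exchanges within seconds, and it and the channels sample the same free pool, so buffering should slow both traces together. Bleaching, solvent effects and rundown in Englerin A appear in our vehicle cells too.

So we expect both traces to fall relative to vehicle. The reporter leaves the membrane for the cytosol while the current declines roughly in parallel, over tens of seconds to a couple of minutes. Both stay low, because the recruitment is effectively irreversible over our four minutes.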